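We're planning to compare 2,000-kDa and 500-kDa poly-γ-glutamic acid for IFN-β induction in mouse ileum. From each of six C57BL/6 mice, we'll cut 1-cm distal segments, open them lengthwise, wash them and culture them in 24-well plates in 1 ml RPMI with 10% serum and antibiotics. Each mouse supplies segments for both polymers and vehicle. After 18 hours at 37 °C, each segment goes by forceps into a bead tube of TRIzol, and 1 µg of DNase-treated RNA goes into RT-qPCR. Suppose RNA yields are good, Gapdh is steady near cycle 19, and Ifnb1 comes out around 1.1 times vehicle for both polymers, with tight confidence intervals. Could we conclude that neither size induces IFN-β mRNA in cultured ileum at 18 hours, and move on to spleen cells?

A flat result could come from the measurement, so we start there. Polyglutamate is a polyanion that might carry over and inhibit the enzymes, but Gapdh matching vehicle argues against that. Genomic DNA could flatten the ratios because Ifnb1 has no introns, though DNase makes this unlikely. Variation between mice is covered by pairing, and tight intervals leave little room for a large hidden effect.

Next we ask what 18 hours of culture does to the tissue. Cutting releases damage signals, and antibiotics kill bacteria without removing their stimulatory products, so even vehicle segments could be activated or refractory. Adult ileal mucosa also survives poorly when submerged overnight. Good yields and steady Gapdh cannot reassure us here, because surviving muscle can supply both, and we load the same mass of RNA whichever cells remain.

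That makes the forceps important. They collect only what is still attached, while epithelium sloughs and dendritic cells and other leukocytes can migrate out of cultured gut. Those are among our likeliest responders, and they would be discarded with the well. We don't know that this would conceal a response, but it could produce the same precise 1.1 as two inactive polymers, and nothing in the design tells those cases apart.

So I'm confident that we could claim only no appreciable increase in the recovered tissue, which is too little to justify leaving the ileum. Let's give extra segments from each mouse a known inducer, such as the mouse STING agonist DMXAA, for the last few hours, to show that the aged tissue can still respond. Let's also pellet the medium and lyse that pellet together with any cells stuck to the well, assaying this fraction separately. If the control responds and both polymers stay flat in both fractions, we can report the 18-hour negative and move to spleen.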